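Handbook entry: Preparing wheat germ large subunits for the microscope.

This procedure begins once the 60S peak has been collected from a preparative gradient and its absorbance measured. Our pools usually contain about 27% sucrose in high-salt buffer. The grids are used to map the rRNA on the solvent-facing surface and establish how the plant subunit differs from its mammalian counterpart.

1. Add five volumes of diluent to reach 12% sucrose and 90–100 mM KCl. Each solute is needed at (6 × target − pool)/5, which means 9% sucrose for our pools. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. This lowers the salt while keeping protective sugar.
2. Concentrate directly to about 2 µM. Do not exchange into sucrose-free buffer for better contrast, because lone subunits can stick together and partly unfold.
3. Dilute tenfold in sugar-free grid buffer at the plunger. The remaining 1.2% sucrose may shield particles at the air–water interface.
4. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C so that particles adsorb, then blot and plunge.
5. Screen higher and lower sucrose levels too, because these amounts come from limited work on human subunits.
6. Before calling missing rRNA a plant feature, repeat with more sucrose and compare equal-sized particle sets at 6 Å. Damage can coexist with a 2 Å core, even on carbon, and returning density exposes it.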